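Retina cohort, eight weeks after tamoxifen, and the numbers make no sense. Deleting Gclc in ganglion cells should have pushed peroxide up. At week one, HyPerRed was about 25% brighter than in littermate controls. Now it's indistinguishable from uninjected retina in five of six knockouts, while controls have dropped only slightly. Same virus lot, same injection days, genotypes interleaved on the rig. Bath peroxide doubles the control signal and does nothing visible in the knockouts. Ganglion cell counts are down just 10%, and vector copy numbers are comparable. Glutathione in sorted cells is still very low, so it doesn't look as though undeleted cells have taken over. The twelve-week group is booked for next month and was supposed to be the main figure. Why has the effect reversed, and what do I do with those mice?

I doubt the effect has reversed. A signal that matches uninjected retina and ignores bath peroxide means you've lost working sensor, so peroxide in those knockouts is unmeasured. Saturated HyPerRed would be bright.

With the cells and vector still there, my best bet is that weeks of glutathione depletion have disabled the sensor. Prolonged disruption of antioxidant metabolism can turn even a peroxide sensor dark while controls fade less. The mechanism is uncertain, so darkness is no measure of stress. The protein might be degraded, damaged or failing to mature. Next is reduced expression, since stressed ganglion cells can turn down promoters and translation well before dying. Third is acidification, which strongly dims HyPerRed.

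This week, stain both genotypes for RBPMS and the sensor, using an RFP antibody that recognises mApple and a far-red secondary. Include the knockout that still fluoresces, and check its deletion. Run sensor RT-qPCR on sorted cells too, with DNase and a no-RT control to exclude vector DNA. Low RNA points to transcription and calls for another promoter. Normal RNA with absent or dark protein suggests a translation, turnover or folding problem, favouring earlier imaging, since another sensor could fade too. If you have live tissue, try 20 mM ammonium chloride. Recovery towards similarly treated controls implicates pH, which would favour HyPer7.

Keep the twelve-week mice, but change their main readout to one that needs no reporter. Use one eye for Prx2 and Prx3 dimers on non-reducing blots, blocking immediately with 50 to 100 mM NEM to prevent artificial oxidation. Pilot this first, because whole retina may dilute out a ganglion cell effect. Fix the other eye for cell counts, sensor staining and 4-HNE, which localises oxidative damage, though it doesn't measure peroxide. Keep the rig booking only if you can recover the signal. I wouldn't reinject, as fresh sensor could fail the same way.

Build the main imaging figure around a new cohort at one, two and four weeks, ending each recording with peroxide. Compare only ages at which both genotypes remain visible and responsive, and report dark retinas as unmeasurable, with counts per genotype. Include the insensitive C199S control, because pH or expression differences could also explain your original 25% rise.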